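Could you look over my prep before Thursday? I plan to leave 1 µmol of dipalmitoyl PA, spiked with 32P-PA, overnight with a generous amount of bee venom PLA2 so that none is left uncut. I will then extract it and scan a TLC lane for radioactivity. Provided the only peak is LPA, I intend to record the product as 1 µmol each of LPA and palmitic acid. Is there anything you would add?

Run a short pilot first, and check it for free phosphate and monopalmitin. Your enzyme may contain a phosphatase, and long, heavy digestion would give it more opportunity to strip LPA of its label. The resulting monopalmitin would share your extract without producing a peak. At several times, separate aqueous phosphate from LPA chromatographically, subtract the phosphate counts of a no-enzyme tube, and divide by input counts. That gives the fraction lost, for which no usual value is known. Confirm with a stained neutral-lipid plate, choose the earliest time that clears the PA, and measure the recovered LPA by phosphate assay.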